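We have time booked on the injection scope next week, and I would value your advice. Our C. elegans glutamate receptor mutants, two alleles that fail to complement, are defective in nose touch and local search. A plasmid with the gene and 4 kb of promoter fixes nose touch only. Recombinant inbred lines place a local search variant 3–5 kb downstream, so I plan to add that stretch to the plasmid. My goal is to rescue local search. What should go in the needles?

Load your first needle with overlapping fosmids that together cover the receptor and about 25–40 kb in each direction, at roughly 10 ng/µL apiece with a fluorescent marker. They can recombine in the array. Keep the upstream side long, and fully include any neighboring gene that holds your interval.

Partial rescue and an outside variant both suggest distant regulation. Your inbred lines expose only the elements that vary, so the extended plasmid could still lack essential shared ones on either side.

Fill the other needles with each fosmid singly, your current plasmid and the marker alone, which can itself alter behavior. Keep three or more lines from each and assay every line at least three times, judging local search independently of nose touch.

Should only the mixture work, whittle down both ends and test a receptor-disrupted version. Expect that some DNA may be dispensable, as those distances rest on a single locus. Should everything fail, extend the coverage or try complex genomic carrier before doubting the gene.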